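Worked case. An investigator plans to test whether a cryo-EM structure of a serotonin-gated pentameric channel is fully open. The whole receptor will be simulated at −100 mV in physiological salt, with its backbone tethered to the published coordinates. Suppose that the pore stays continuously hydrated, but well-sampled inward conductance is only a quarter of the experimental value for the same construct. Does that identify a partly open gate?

Intermittent drying of the gate is the familiar explanation for low current, but continuous hydration excludes it. Notice, however, that a verdict on one constriction is being drawn from flux through several, none of which can move. Scarce delivery and difficult passage both lower flux, and the total cannot distinguish them.

Flux here also depends on the intracellular portals and, by analogy with a related cation channel, may depend on the fenestrations between extracellular subunits. If these are fixed too tightly, a fully open gate can carry severalfold too little inward current and be mislabelled as an intermediate.

The entrances must be allowed to relax before the gate is judged. Run roughly four 1 µs replicates without backbone restraints or voltage, weakly retaining serotonin. From the period after RMSDs and radii plateau, select at least two representative snapshots with hydrated pores. Restrain each to itself at 5 kcal/mol/Å², and measure both polarities alongside the published structure. If inward conductance recovers as the fenestrations widen, while the gate, selectivity filter and intracellular portals are unchanged, attribute the shortfall to the entrances.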